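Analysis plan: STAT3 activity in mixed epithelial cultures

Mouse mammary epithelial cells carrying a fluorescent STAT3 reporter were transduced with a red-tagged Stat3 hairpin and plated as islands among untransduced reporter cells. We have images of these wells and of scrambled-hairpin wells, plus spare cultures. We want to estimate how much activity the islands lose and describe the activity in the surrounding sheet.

The baseline will come from the scrambled wells. After subtracting background, we will divide island intensity by that of scrambled islands. Surrounding cells will be binned by distance from an island, and each bin divided by its scrambled counterpart. Independent platings will be the replicates.

We will not normalize to neighbours, because knockdown may change what they receive. In the fly wing disc, JAK/STAT restrains expression of its ligand, Unpaired. Depleting Stat92E or the receptor anteriorly releases extra ligand, which raises posterior signalling enough to alter cell fate. Similar feedback here would inflate our knockdown estimate and conceal activation of the sheet.

The fly biology does not establish that these cells behave likewise. We will therefore sort red cells from both conditions and measure transcripts for STAT3-activating ligands, including Il6 and Lif. If ligand expression and neighbouring activity both rise, we will seek an inhibitor that also captures ligand. Truncated Domeless does this in the disc, blocking signalling without stimulating neighbours, but any mouse equivalent will need its own validation.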